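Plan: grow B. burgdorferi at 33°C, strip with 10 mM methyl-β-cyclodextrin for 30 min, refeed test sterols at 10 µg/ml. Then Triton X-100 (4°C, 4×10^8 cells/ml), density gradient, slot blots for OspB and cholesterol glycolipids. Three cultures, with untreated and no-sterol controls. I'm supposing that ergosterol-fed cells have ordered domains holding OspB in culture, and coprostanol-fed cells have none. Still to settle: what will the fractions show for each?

Ergosterol-fed cells should give a clear peak of OspB and cholesterol glycolipids in the light, detergent-resistant fractions, much like untreated cells. Coprostanol-fed cells should give little floating material, with most of their OspB and remaining glycolipid in the dense, solubilised fractions.

Ergosterol has a flat ring system that packs tightly against acyl chains. Domains that are ordered at 33°C will stay ordered in the cold, resist Triton and retain enough lipid to float, carrying OspB with them. Coprostanol has a bend at the junction of its A and B rings that disrupts this packing, so Triton can disperse the membrane into mixed micelles.

The extraction is about 29°C below the growth temperature, and cooling favours order, so could it create resistant membranes in the coprostanol cells? To erase the contrast, their lipids would have to pack nearly as well in the cold as those of the ergosterol cells. That is unlikely, because much of the native cholesterol lipid has been removed, and its replacement remains the wrong shape at any temperature. Both groups are chilled alike. Cooling may enlarge the ergosterol peak and leave a faint floating signal from residual native lipid in the coprostanol group, but the difference should remain clear. The floating percentage is therefore a comparative measure, and need not equal the share of OspB in domains at 33°C.

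The no-sterol control should also show much less floating material than untreated cells. It sets the background left after stripping, so ergosterol should lie well above it and coprostanol near or below it.

Load equal fraction volumes and express each marker's floating signal as a percentage of its total across the gradient, since stripping can lower the overall signal. The ranking should hold in all three cultures: untreated and ergosterol high, no-sterol and coprostanol low.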